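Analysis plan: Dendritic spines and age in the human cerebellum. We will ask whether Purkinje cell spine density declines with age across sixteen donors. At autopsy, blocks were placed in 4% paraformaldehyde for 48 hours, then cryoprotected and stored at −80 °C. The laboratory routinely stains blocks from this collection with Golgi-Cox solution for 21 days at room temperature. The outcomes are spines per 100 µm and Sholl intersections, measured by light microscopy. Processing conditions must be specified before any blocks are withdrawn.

We will use the laboratory's routine room-temperature impregnation. A month in ice water is warranted for brain that was frozen without fixation, since its enzymes remain active and break down neurons after thawing. These blocks were fixed before they entered the freezer, which arrests that process. Chilling has no established advantage for them, and it would slow filling and could shorten the visible dendrites.

1. A colleague outside the analysis will code the blocks and spread donor ages evenly across batches, so that batch differences cannot mimic ageing.
2. We will thaw and rinse the blocks, then trim them to 3 mm, sampling the same lobule in every donor.
3. Each piece will go into 1% each of mercuric chloride, potassium dichromate and potassium chromate. Sealed jars will remain in darkness at room temperature for 21 days, with fresh solution after the first day and weekly thereafter.
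4. We will examine a spare piece from each batch for continuous dendrites and distinct spines, since fixation can itself affect how well tissue takes up the stain.
5. After three days in 30% sucrose, we will cut 100 µm sections, then develop, dehydrate and mount them in the usual way.
6. An observer blind to age will select ten well-isolated Purkinje cells per donor by systematic sampling at matched depths. Stained vessels and cells obscured by precipitate will be excluded.
7. Spine density will be calculated as 100 times the spine count divided by the segment length in micrometres, using comparable branches. Sholl intersections will be counted at 10 µm intervals from the soma.
8. We will average each outcome within donors and regress those averages on age, adjusting for post-mortem interval. We will report slopes with 95% confidence intervals, treating the donor as the independent unit.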